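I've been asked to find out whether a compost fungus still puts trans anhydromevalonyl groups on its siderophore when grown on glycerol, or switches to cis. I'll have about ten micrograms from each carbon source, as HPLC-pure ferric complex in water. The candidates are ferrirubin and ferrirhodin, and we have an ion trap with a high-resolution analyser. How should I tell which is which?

Carryover from the different media shouldn't trouble me, since both samples will be purified. The harder part is that "no change" is a possible answer, and it only means something if my method would register a change. Mass can't separate isomers, and fragmentation may separate them in only some of their chemical forms.

If I fragment these as delivered, with iron bound, I'll get similar spectra for either geometry. I could report that glycerol does nothing even after a complete switch.

I needn't resort to degradation, though, because the free ligands give distinct MS/MS patterns. Nobody knows why. I'll try a portion with excess 8-hydroxyquinoline for 30 minutes at 60 °C, wash five times with chloroform, and desalt the water layer on C18. After confirming a drop of 52.91 Da, I'll fragment the protonated ligand at m/z 958.47.

Strong loss of internal hydroxyornithine, 130.074 Da, with all three acyl groups retained, will mean trans. A sparse ladder of 112.052 Da acyl losses will mean cis. The rule is untested for molecules carrying both geometries, so if the glycerol sample falls between those patterns, I'll get standards before interpreting it.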